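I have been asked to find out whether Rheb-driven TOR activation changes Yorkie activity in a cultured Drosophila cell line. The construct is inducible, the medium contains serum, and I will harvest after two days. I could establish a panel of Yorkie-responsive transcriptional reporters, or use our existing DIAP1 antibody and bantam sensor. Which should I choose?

The second option is quicker, but I would be changing something with many effects and trusting two end products to respond to just one. Anything with several inputs can move for the wrong reason. I remember that the bacterial gene hutA, a marker of iron starvation, rises in efflux mutants because a separate stress response also drives it.

My equivalent of that stress response would be whatever else TOR does to DIAP1 and bantam. In wing discs, TOR hyperactivation lowers both although Yorkie activity shows no detectable loss. The mechanism is unknown, and I can only suspect it in cultured cells, but I could end up announcing an inhibition that isn't there. Since both products oppose apoptosis, one response might explain their agreement.

I'll build the panel, including a minimal diap1 enhancer and a control lacking the responsive element to reveal general effects on expression. Yorkie knockdown must lower the responsive reporters first. If DIAP1 protein falls while they hold steady, I'll check enhancer occupancy by chromatin immunoprecipitation. I'll keep these assays for any TOR inhibitor follow-up, since in discs that treatment reduces Yorkie phosphorylation while also reducing its binding and output.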